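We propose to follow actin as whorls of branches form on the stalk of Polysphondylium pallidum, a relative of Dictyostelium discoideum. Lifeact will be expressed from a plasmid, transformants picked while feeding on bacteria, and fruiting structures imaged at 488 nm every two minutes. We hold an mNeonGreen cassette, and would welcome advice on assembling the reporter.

Review: The applicants will choose their lines at one stage of life and collect data at another. Protein turnover changes as cells differentiate, and a terminus that was harmless during feeding may become a signal for destruction. Early brightness is then a poor guide.

Here the terminus in question is mNeonGreen's. Were it left exposed, excellent transformants might yield dim whorls, and weak labeling could be read as a scarcity of actin filaments.

In D. discoideum, mNeonGreen with a free C-terminus can work during growth yet lose most of its fluorescence in slugs, probably by degradation. Findings differ between laboratories, and for Polysphondylium this is only a suspicion. Still, Lifeact tolerates an N-terminal tag, so I recommend building mNeonGreen, a linker, Lifeact and then the stop codon. To test the choice, also make the opposite order and a fusion ending in Achilles, a yellow protein that stays bright in D. discoideum slugs, though it is untried with Lifeact. Using one vector, promoter and set of imaging conditions, measure feeding cells and about ten developing structures per construct, and adopt the reporter that best keeps its brightness.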